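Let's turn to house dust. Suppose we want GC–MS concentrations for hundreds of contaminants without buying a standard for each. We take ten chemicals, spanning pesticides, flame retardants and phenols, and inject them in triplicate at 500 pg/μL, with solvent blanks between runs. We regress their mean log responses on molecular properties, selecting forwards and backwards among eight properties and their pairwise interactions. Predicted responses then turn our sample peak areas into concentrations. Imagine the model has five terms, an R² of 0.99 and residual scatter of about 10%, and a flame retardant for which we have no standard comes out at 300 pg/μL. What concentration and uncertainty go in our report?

Let's ask what that 10% describes. It is the scatter of the same ten chemicals that chose and fitted the model. Triplicates sharpen their means, but we still have only ten points for learning how response varies between compounds.

Now we count our choices. Eight properties and 28 pairwise interactions give 36 candidate terms, or about 377,000 possible five-term sets. Five terms plus an intercept leave just four residual degrees of freedom, before allowing for the search. Stepwise selection with that much freedom can reach an R² near 0.99 even from unrelated predictors. Our fit therefore says very little about an eleventh chemical, and ordinary prediction intervals would also be too narrow because they ignore the selection.

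Would the error cancel because we use the same instrument? Overall sensitivity would, but compound-specific fragmentation, inlet transfer and thermal breakdown would not. Our flame retardant may differ greatly from the few in the training set, and interaction terms can extrapolate wildly. If its true response is a third of the prediction, our 300 is really 900 pg/μL. Severalfold errors are plausible, although these data cannot tell us their size.

To measure that error, we could first leave out each chemical in turn, repeating the entire term selection each time. Better, we would fit a simpler model to more compounds, freeze it, and test independent standards, including related flame retardants spiked into dust extract.

So we cannot report 300 ± 30 pg/μL. At most, we report a tentatively identified compound with a nominal model estimate of 300 pg/μL in the extract, marked as unvalidated, with uncertainty undetermined and possibly severalfold or worse. A defensible interval needs that validation, and if a decision depends on this compound, we need its standard.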